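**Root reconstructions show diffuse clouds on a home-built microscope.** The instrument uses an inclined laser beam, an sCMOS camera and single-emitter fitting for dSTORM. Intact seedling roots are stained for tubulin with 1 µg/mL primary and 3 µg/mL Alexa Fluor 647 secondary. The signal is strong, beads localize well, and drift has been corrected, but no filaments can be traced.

**Likely cause:** There may be too much secondary. Any beam that penetrates beyond the wall excites defocused dye, and dense labeling makes blinks overlap. Realigning the optics will not thin out the dye.

**Remedy:** Retain the primary concentration and stain new roots with secondary at 0.4, 0.1, 0.04 and 0.02 µg/mL. Select the best localization precision that preserves continuous filaments, expecting it around 0.04-0.1 µg/mL. Step back up if lines turn into dots.

**Check:** This remedy has had uneven success across laboratories. Verify it beside an original slide before changing your protocol.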